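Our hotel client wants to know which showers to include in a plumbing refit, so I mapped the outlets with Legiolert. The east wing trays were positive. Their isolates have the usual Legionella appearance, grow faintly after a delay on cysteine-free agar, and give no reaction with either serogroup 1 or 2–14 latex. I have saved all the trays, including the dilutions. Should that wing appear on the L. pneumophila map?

The usual first step would be to repeat both tests and drop the wing if nothing changed. However, some L. pneumophila are reproducibly latex-negative and able to grow faintly without cysteine, so repetition could simply repeat the error. Mark the wing as presumptive until you have a species result.

Collect the cells from 1 mL of well fluid at 13,000 × g for two minutes. Heat them in 200 µL of water at 95°C for ten minutes, then test 1 µL in a 10 µL mip qPCR. You could instead run colonies by MALDI-MS in duplicate, accepting one score above 2.00 and treating no match as undecided.

Upgrade an outlet to confirmed when either identifies L. pneumophila, noting its atypical reactions, and seek both for counts above the action level. Remove it only after its other positive wells and dilutions also fail.

These strains are known from limited groundwater work. Comparing your conventional and species results will show whether they occur in this plumbing.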